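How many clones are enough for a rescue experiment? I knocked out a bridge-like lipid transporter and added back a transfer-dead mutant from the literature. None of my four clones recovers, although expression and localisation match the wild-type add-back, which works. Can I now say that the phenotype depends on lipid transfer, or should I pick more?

Extra clones cannot settle this. These proteins also tether membranes, and your mutant might localise correctly yet fail to grab the opposing membrane. The evidence for such defects is thin, coming from ATG2A in vitro, so check your exact construct. Unless someone already has, titrate purified mutant and wild type, measuring fluorescent liposome capture by bead-bound membranes against a no-protein control. Bulk transfer assays won't do, since weaker tethering lowers their signal too. Normal capture with lost transfer supports your claim. Otherwise, report that either activity could explain the failed rescue.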